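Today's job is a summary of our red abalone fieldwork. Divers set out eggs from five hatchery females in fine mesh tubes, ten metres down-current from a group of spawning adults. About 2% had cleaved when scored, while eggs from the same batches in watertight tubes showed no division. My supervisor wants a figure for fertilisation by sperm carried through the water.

Could the donors have fertilised these eggs themselves? In a self-compatible coral, that could explain the full 2%. Selfing can lag by hours and slip past clean controls, so I would need offspring genotypes. But my donors are females of a species with separate sexes, and they contributed no sperm. The watertight tubes also show no sign of hatchery contamination. I will subtract each control from its mesh partner, average the five differences, and report about 2% fertilisation by waterborne sperm, with an interval across females.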